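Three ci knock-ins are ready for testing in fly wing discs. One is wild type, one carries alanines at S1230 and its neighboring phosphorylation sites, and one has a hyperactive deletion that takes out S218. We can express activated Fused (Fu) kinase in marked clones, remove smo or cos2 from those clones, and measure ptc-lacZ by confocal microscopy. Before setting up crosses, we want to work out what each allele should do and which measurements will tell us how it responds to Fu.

Predict each response from the Fu sites lost as well as those retained, and measure it separately with and without Cos2. The reasons follow from what sets the reporter level.

The signal depends on how much full-length Ci exists and how active it is. Removing Cos2 blocks processing and raises the amount. If that were its only effect, any allele stimulated with Cos2 would also be stimulated without it, up to saturation. But Cos2 probably also helps Fu activate Ci through an incomplete set of sites. Intact Ci does not need that help, and its activity roughly doubles. Variants missing a cluster gain nothing and often lose one-third to two-thirds, for unknown reasons. Expect a fall or no change for both mutants, even if the deletion responds strongly with Cos2.

The procedure follows from this.

1. Map both alterations against all reported sites, including S218, S286/T294, S1230 and S1382.
2. Make each knock-in the only Ci source, with dose-matched wild type in every background, because amount affects signal.
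3. Measure baselines in cos2 clones and in discs lacking Fu kinase activity, because relief of inhibition can raise activity without Fu.
4. Define A as clone intensity divided by the anterior-posterior border intensity of wild-type discs from the same experiment.
5. Calculate D = A(with Fu) − A(without Fu), once in smo clones and once in smo cos2 clones. Test two-sided, since D can be negative.
6. Require a positive D for wild type without Cos2, to show that the kinase works.
7. Stain full-length Ci for abundance, and score anterior Engrailed, which reveals activity beyond reporter saturation and can repress ci.
8. Compare borders with and without Fu kinase activity before calling an allele unresponsive, because D does not predict normal signaling.

The reversal rests on limited work with membrane-tethered Fu, so use these matched clones to check it, and confirm the deletion's behavior with point mutants.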